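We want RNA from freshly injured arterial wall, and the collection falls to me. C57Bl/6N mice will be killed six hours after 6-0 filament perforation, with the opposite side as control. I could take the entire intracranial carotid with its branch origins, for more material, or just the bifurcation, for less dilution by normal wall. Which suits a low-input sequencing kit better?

A smaller sample enriches for an injury only if it contains it, and here the position is inferred from where an unseen tip was aimed. A stiff tip often can't follow a soft passage round a tight curve, and may go through instead. In that case my bifurcations would be merely blood-bathed wall, and I would label their response as the response to tearing. Once they were lysed, I could never check.

I will take the entire segment and accept the dilution. Perforation in C57Bl/6 mice seems usually to be in the proximal intracranial carotid, probably because it bends so sharply there, but not every mouse tears at the same point. On both sides I will cut flush with the carotid canal's inner opening while watching the blades, and keep everything out to a middle cerebral stump and the proximal anterior cerebral artery.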